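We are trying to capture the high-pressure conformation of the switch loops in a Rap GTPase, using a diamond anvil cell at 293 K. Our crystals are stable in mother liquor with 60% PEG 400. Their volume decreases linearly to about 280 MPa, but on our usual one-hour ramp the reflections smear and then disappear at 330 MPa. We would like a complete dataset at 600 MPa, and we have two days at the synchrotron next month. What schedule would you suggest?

Park a fresh crystal at about 220 MPa for the first night, and go to 600 MPa only the next morning. Your ramp probably carries the molecules into a transition faster than they can switch together, leaving a disordered mixture. You cannot count on repairing that by waiting at the target.

On the first day, record an ambient reference in the same PEG medium, since PEG can itself order loops. Reach 220 MPa by early evening and allow 12–16 hours there. Carry on even if the pattern fades somewhat.

On the second day, remeasure the pressure and ascend. I would try 50 MPa every 5–10 minutes, although that pace has not been validated. Start the dataset once the pressure and lattice parameters are constant. Take a few frames on the way, because a kink or rise in the volume curve will mark the transition.

Experience with this approach is narrow, and 220 MPa is just two-thirds of your failure point. If you have a second cell, prepare a backup with a longer hold or another holding pressure.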